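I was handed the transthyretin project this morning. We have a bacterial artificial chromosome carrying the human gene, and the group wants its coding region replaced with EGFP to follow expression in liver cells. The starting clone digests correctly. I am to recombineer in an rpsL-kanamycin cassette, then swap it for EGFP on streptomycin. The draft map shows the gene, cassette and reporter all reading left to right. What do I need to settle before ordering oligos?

I need to turn the cassette around. Although it has its own promoter and is eventually discarded, the intermediate must propagate in E. coli. At human transthyretin, the gene's direction can leave no stable clones, whereas the opposite direction works. Nobody knows why, so at an untested locus I would build both.

I will join the upstream arm to the cassette's kanamycin end and the downstream arm to its promoter end. After retransformation and regrowth, I will check the digest and streptomycin sensitivity. EGFP must still follow the gene's direction.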